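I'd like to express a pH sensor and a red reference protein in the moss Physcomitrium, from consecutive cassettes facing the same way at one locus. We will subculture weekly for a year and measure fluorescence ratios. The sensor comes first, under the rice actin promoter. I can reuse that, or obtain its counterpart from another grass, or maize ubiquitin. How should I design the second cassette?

Start with the ancestry of the parts. If a stretch of DNA has similar sequences at both ends, recombination can loop it out, and long propagation gives many opportunities. Borrowing one end from another species may not help, probably because conserved motifs still match.

Two actin promoters would put your sensor in such a stretch. Cells that lost it would stay red, lowering the ratio in bulk tissue and mimicking a pH change. Moss is proficient at homologous recombination, but whether this pair would delete appreciably is something I can only suspect.

The warning comes from adenoviral vectors. There, about 61% identity between tandem human and simian CMV promoters can be enough to strip out most copies of the intervening gene in three passages, and the remedy is to partner CMV with an unrelated promoter like EF1α. Accordingly, use maize ubiquitin and a different terminator. Compare sensor and reference gene copies by quantitative PCR in the founding line and every few months, and return to stored material if the ratio drops.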